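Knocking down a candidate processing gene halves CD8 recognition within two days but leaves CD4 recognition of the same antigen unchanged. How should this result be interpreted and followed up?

The result suggests that the gene contributes to class I presentation, but it does not yet show a role in processing this antigen. Unchanged CD4 recognition argues against general toxicity or antigen loss. It does not exclude a class II role, because those complexes can outlast a two-day knockdown and the CD4 response may be saturated.

I would follow up in this order:

1. Confirm protein depletion and reproduce the effect with a second, independent reagent. Rescue with a resistant cDNA is the best evidence against off-target effects.
2. Measure viability, antigen level and surface class I and II, then pulse targets with titrated minimal peptide. Normal peptide sensitivity points to epitope supply, whereas reduced sensitivity suggests altered HLA or adhesion.
3. Titrate target numbers for both clones and retest at four to six days, maintaining knockdown. A late CD4 decline would suggest a shared step masked by slow turnover.
4. Strip class I at pH 3.3 for about a minute on ice and follow recovery over 2 to 24 hours, which isolates new presentation. On B-lymphoblastoid cells, citrate/phosphate at pH 3.1 for 20 minutes on ice can clear class II epitopes too. Neutralise, wash and compare CD4 recovery in knockdown and control cells over several days, fixing each sample. For your cells and epitope, first confirm survival and near-zero recognition after stripping.
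5. Compare full-length antigen with cytosolic and ER-targeted minimal epitopes. Rescue by both implicates cleavage, while rescue only by ER targeting suggests transport or cytosolic destruction.

Test other class I epitopes to establish how general the effect is, and use a knockout if residual protein leaves the result ambiguous.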